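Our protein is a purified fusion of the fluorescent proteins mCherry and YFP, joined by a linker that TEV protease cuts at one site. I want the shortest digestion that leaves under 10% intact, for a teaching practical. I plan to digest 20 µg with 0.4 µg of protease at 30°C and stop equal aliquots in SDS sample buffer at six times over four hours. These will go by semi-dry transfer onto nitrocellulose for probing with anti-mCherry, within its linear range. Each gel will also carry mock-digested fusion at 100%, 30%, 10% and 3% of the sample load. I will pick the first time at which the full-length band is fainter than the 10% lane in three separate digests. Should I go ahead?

The decision rests on whether one full-length band, at roughly 55 kDa, is fainter than another on the same membrane. Semi-dry transfer can recover proteins of different sizes unequally, and the antibody might recognise free mCherry better than the fusion. Either would distort a ratio of intact protein to product. But the comparison here is between intact fusion and a known dilution of intact fusion, so those efficiencies cancel. With detection in the linear range and standards at 30% and 3% on either side, the 10% lane is a meaningful threshold.

Next I wonder whether sample preparation changes how much protein runs at full length. Heating mCherry in SDS can break its backbone at the chromophore, while unheated fluorescent proteins can stay folded and migrate oddly. The mock digest contains the same protein going into the same sample buffer, however, so it should lose the same fraction. If a fifth were lost from both, a digest with 10% remaining would still match the 10% standard. The released mCherry, near 27 kDa, runs well clear of the band being judged.

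Could cutting continue after sampling and make early times look too good? TEV protease is readily denatured by SDS, so any further cleavage should be negligible beside time points spread over hours.

That leaves whether four hours is a sensible window. The protease is about half the mass of the fusion, so 1:50 by weight is roughly one enzyme per 25 substrate molecules. Each needs only about 23 turnovers to pass 90% cleavage, which is plausible at 30°C with an accessible linker, even allowing for slowing as substrate runs down. If the site were unexpectedly resistant, the blot would show that plainly. Six samples locate the crossing only to the nearest sampled time, but that is enough for a class, and requiring three digests to pass guards against a lucky result.

Yes, go ahead as planned. I am confident this comparison can give you a dependable digestion time.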